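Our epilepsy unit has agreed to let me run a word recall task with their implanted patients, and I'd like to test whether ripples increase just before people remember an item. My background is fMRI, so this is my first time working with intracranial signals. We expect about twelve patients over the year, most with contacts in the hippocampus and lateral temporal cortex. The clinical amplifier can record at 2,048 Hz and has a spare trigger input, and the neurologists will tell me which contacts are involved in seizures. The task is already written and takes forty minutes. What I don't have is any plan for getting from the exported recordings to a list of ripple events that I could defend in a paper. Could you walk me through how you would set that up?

I'd follow a published pipeline, such as Norman and colleagues' (Science, 2019), and fix the settings before looking at recall effects. Your main challenge is excluding epileptic spikes, which resemble ripples once filtered.

Record at 2,048 Hz, send task triggers, and synchronize a microphone to mark speech onset. Export with display filters off, and test the whole chain beforehand. Localize contacts by registering the postoperative CT to the MRI, exclude seizure onset and frequently spiking contacts, and reference each to a neighbor or nearby white matter. Avoid sessions within a few hours of seizures.

As starting settings, remove line noise and harmonics, bandpass at 70 to 180 Hz with a zero-phase filter, and take the Hilbert envelope. Keep events peaking above 4 SD and staying above 2 SD for 20 to 200 ms, merging those within 30 ms. Require three cycles in the unfiltered trace, and reject events within 500 ms of a spike. Brief gamma bursts below your band have broad spectra and can pass all these steps, so find each event's spectral peak without the bandpass, searching from about 40 Hz to beyond the upper edge, and count out-of-band events separately. Have a neurologist review a sample blind to condition, and report rates, example traces and spectra.

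Compare the second before correct recall with matched silent search periods, using a mixed model with contacts nested within patients and counting only artifact-free time. Make hippocampus your primary test, then check that the result survives other thresholds and the common 80 to 120 Hz band.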